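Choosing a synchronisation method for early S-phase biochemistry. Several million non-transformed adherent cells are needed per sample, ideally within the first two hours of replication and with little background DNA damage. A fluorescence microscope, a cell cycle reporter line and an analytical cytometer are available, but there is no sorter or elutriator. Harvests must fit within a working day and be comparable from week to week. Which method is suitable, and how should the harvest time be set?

I would use palbociclib arrest and release. It scales easily and holds cells in G1 without the stalled forks caused by thymidine, aphidicolin or hydroxyurea.

1. Seed sparsely in 15 cm dishes, allowing two or three per sample, since crowding impairs release.
2. Treat for 24 hours at the lowest dose giving under about 5% EdU-positive cells, typically 150 to 200 nM for RPE-1. Longer arrests promote replication stress.
3. Wash three times with warm medium and release first thing in the morning.
4. In a pilot, sample hourly from 2 to 10 hours after release, with 15-minute pulses of 10 µM EdU. Choose the time when EdU positivity is climbing steeply but DNA content remains near 2N, often 4 to 7 hours. Compare γH2AX with untreated early S cells.
5. Note the reporter's appearance at that point and use it to cue each harvest. Keep seeding density and serum lot constant, and fix a parallel EdU sample every time.

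Expect enrichment, with some cells still in G1. Waiting for those lets the leaders pass your two-hour window.

If your cells release poorly, or CDK4/6 inhibition would confound the experiment, use contact inhibition or, failing that, 48 hours of serum starvation, which can raise γH2AX in the first S phase. Entry is broader and takes roughly 14 to 20 hours, so release the evening before. After starvation, a geminin reporter may rise about an hour before replication is detectable. Your line may differ, so repeat the EdU and γH2AX pilot before setting the cue.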